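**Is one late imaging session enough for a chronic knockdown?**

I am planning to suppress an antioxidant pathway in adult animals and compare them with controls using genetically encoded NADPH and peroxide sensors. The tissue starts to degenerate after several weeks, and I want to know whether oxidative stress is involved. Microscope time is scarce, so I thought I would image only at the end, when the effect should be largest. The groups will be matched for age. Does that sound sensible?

You could end up with nothing measurable. Long disruption of redox metabolism can extinguish these sensors while controls fade only partly. Even the peroxide sensor may be darkest in the stressed group, and age matching will not fix that.

Spend some microscope time on a pilot covering several ages, beginning about five days after induction. At each age, check every genotype against tissue with no sensor. Then confirm that the peroxide sensor responds to added peroxide, and that the NADPH sensor responds to oxidant followed by NADPH in permeabilized tissue. Run your comparison at ages when all groups remain visible and responsive. Any dark specimens should be tallied by genotype as unmeasurable.

Keep your oldest animals for fixation. Stain for 4-hydroxynonenal and normalize to a stable structural marker in a defined region. That tests for oxidative damage even if the sensors have failed.

The loss has been described only qualitatively, for two sensors, and its timing is unknown. If yours still pass at the final age, late imaging is fine.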